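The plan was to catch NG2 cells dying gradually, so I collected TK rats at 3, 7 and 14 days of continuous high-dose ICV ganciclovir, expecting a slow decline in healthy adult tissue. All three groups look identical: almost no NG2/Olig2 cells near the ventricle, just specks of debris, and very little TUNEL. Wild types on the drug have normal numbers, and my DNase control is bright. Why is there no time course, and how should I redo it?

Most likely there was a time course, and it finished before day 3. Continuous high-dose ganciclovir can remove most NG2 cells near the ventricle in one day and virtually all in two. Missing cells, leftover debris and little TUNEL are what you'd expect after the event, because dying cells are TUNEL positive only briefly and microglia clear them within hours. Your controls argue against a failed assay or nonspecific drug toxicity, and continued infusion would kill any replacements, keeping days 7 and 14 flat.

The slow decline assumes that NG2 cells keep dividing at their resting rate. In fact, losing some prompts their neighbours to divide, which probably exposes nearly the whole population in quick succession. High-dose ganciclovir may also harm TK cells without division, for example through mitochondrial DNA damage, so I wouldn't assume that every lost cell was cycling.

I'd keep the dose and collect at 6, 12, 18, 24 and 48 hours, with three or four rats each, plus TK rats on vehicle and wild types on drug at 24 and 48 hours. Prime the pumps at 37°C and fill the catheter with drug, since startup delay and dead volume could otherwise consume your first time points. The loss may not be this fast in every line or setup, so check with a small pilot at 12 and 24 hours before you commit the rest.

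Count NG2/Olig2 or PDGFRα/Olig2 cells in bins of distance from the ventricle, alongside cleaved caspase-3, TUNEL and Iba1. Keep the hemispheres separate, since the infused side depletes more. Add NeuN, because neurons can also die within these two days and contribute to the TUNEL signal. Dying cells lose their markers, so treat surviving cell density as the main measure. EdU two hours before perfusion will show whether survivors are entering S phase.

Before using more animals, look at the outer edge of the depleted zone in your existing sections, where cells may still be dying. Also check vehicle or untreated TK tissue for normal starting numbers, and stain for PDGFRα to exclude simple loss of NG2 expression.

If you need a slower decline, pilot tenfold and hundredfold lower doses, because small reductions may remain saturating. Sample within the first week, as even a much lower dose can empty the region by then. A brief infusion, well under a day at your current dose, followed by washout is better if you want partial loss and recovery.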